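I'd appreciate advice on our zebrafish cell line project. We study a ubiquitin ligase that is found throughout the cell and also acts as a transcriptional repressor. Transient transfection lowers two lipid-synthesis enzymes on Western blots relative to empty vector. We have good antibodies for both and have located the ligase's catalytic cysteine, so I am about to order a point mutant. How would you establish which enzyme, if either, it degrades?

I would order a different construct: your wild-type ligase fused to a nuclear export signal (NES). The point mutant may stop repressing genes when it stops transferring ubiquitin, so both enzymes could recover without either being a substrate. Export aims to preserve catalysis while limiting access to promoters.

Start with an N-terminal fusion, and transfect it in parallel with wild type (WT) and empty vector (EV). Use both immunofluorescence and fractionation to determine nuclear/(nuclear + cytoplasmic) signal. Look for a clear drop, without expecting an empty nucleus.

Next, blot for the ligase itself. A poorly expressed fusion can imitate lost function, so reduce the WT plasmid until protein levels agree. If either enzyme still falls with the fusion, that helps show it is active.

For each enzyme, put normalized intensities into R = (EV − NES)/(EV − WT). A result close to zero means the ligase needs to be nuclear, as expected for repression. An intermediate result leaves mixed control and partial export open. A result around or beyond one means cytoplasmic action suffices, although WT might repress the gene as well. Concentrating the ligase in the cytoplasm can boost degradation, so R does not apportion the WT effect.

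Measure both transcripts under all three conditions. You want any mRNA decrease caused by WT to vanish with the fusion. An enzyme that remains low after its transcript recovers is probably regulated at both levels.

Finally, test suspected repression by chromatin immunoprecipitation and reporters with and without the binding site. Test suspected degradation by co-immunoprecipitation, followed by a ubiquitination assay or a half-life measurement.

Those checks matter because the precedent is slim and concerns stably expressed parkin. Your protein and transient system need their own validation. The tag could disturb catalysis, and if degradation happens in the nucleus, export will remove both functions together.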